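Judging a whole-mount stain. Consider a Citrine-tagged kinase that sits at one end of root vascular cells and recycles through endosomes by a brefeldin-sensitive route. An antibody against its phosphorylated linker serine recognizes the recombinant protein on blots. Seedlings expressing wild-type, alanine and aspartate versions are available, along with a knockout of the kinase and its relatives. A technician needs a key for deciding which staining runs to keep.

A hasty key would discard good runs because wild-type membranes are blank and aspartate membranes stain. Phosphorylated kinase may exist only briefly, after leaving the membrane, whereas aspartate can provide an epitope that phosphatases cannot remove. Check aspartate recognition on a blot, since many antibodies ignore it. Then compare seedlings with and without 10 µM brefeldin A for 30 minutes, scoring membrane and interior separately. Once these controls prove reproducible, keep runs in which aspartate staining follows Citrine, treated wild type gains internal staining overlapping Citrine, and treated alanine and knockout roots do not.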